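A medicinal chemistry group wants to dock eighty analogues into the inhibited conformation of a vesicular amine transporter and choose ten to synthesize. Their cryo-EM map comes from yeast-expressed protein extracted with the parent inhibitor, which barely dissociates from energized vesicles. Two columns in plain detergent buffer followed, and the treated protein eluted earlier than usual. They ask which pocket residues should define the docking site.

The ranking depends on the map showing an inhibited pocket, so derive its occupancy first. If a fraction f binds during extraction, then after time t in drug-free buffer, neglecting rebinding:

occupancy = f × exp(−k_off × t).

Energized vesicles supply neither f in lysate nor the dissociation rate k_off in detergent. The product could be nearly zero, leaving a resting conformation unsuitable for this docking. Earlier elution determines neither term and may reflect a captured yeast complex, so identify that peak by gel and mass spectrometry against the host proteome.

Dosing purified protein gives binding a fresh chance and shortens t. A gradient that accelerates binding need not be essential for it. Therefore, incubate the purified sample with 100 µM inhibitor, in molar excess, for two hours on ice. Freeze it alongside a portion given no extra drug, and compare pocket density and conformation. Define the docking site only from a map with supported ligand density.

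Support comes from one transporter, and other laboratories report mixed outcomes, so make this comparison before ordering any synthesis.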